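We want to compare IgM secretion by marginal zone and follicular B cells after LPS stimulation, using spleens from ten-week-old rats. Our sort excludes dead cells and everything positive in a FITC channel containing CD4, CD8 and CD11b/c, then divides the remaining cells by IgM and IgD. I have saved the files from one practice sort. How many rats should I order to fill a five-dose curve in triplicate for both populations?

Most marginal zone (MZ) B cells in rat spleen have CD4 on their surface, and nearly half stain about as brightly as CD4 T cells. Mouse MZ cells lack it, which is why a dump channel like yours looks routine. In rats it could discard half or more of the MZ population while letting follicular cells through. Your practice yield would then lead you to order too many animals, and your dose curve would describe mainly CD4-low MZ cells, which may or may not behave like the rest.

Settle the panel before placing the order.

1. Take CD4 out of the FITC channel, which is the change that matters most. Exclude T cells with CD3 or TCRαβ, and keep CD11b/c for myeloid cells.
2. Sort positively for IgM-high, IgD-low MZ cells and IgD-high follicular cells. CD45RA with bright HIS57 also identifies MZ cells. High CD1d alone does not, since macrophages and dendritic cells match it.
3. Try each dump antibody singly on unseparated splenocytes, viewing the two subsets separately, and reject any that labels either one. Your saved files offer a first look if you remove the dump gate and display FITC within each subset.
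4. If you doubt the CD4 signal, stain with OX-35 and OX-38 in separate tubes, use both MZ definitions, and exclude CD11b/c-positive and OX-62-positive events.
5. Repeat the practice sort and divide each subset's absolute output count by its input count. MZ recovery far below follicular recovery reveals selective loss that purity would hide. This check matters because the expected loss is inferred from staining in only two inbred strains.

Each curve needs 15 wells plus controls. Multiply that total by cells per well and divide by the new MZ yield per spleen. Round up to get rats per biological replicate, then multiply by your number of replicates.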